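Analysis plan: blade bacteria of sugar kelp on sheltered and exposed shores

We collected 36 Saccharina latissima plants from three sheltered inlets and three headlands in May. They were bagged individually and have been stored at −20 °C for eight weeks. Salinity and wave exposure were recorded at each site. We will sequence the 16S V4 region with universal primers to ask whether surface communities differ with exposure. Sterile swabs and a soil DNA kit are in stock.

We will wash the bacteria off and collect them before lysis. Swabs damage kelp cells, releasing chloroplast DNA that our primers amplify, and bead-beating soil kits can increase that carryover.

From each thawed blade, excluding the growth zone, we will cut 3 g into similar pieces. These will shake in sterile phosphate-buffered saline with 1% BFR Peroxyvir, a detergent–enzyme biofilm remover, for two hours at 25 °C and 180 rpm. After clearing debris at 300 × g for 15 minutes, we will centrifuge the supernatant at 10,000 × g for 10 minutes at 4 °C.

Pellets will be extracted with the bead-free QIAamp Fast DNA Stool kit. Because kelp alginate inhibits PCR, we will judge extracts by undiluted amplification, even when DNA is barely measurable. Reagent blanks will be sequenced alongside them.

Evidence for this procedure covers few species, so we will first check bacterial read counts, replicate agreement and chloroplast fraction on triplicate pieces. Recovery methods shift taxon abundances, so both shore types will be processed identically.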